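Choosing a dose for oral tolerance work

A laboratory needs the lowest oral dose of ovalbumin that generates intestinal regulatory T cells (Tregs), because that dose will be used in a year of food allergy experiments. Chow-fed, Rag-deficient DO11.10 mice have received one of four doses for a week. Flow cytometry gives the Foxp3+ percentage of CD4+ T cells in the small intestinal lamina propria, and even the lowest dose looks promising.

Most people would first fit a curve through the origin, reasoning that no ovalbumin means no Tregs. Yet unexposed mice of this strain can exceed the wild-type lamina propria frequency of roughly 10–30%, with essentially no Tregs in the thymus and very few in the spleen. An inactive dose can therefore look effective.

The essential step is to measure a zero-dose group for every tissue and diet used. Repeat the series on chow and on purified casein diet, ideally begun before weaning. The purified diet reduces the background but leaves some. Count cells as well as percentages, and calculate:

Net gain = mean Treg count at a given dose − mean count at zero dose, for the same tissue and diet.

Markers cannot replace this control. Background cells can look thymic by Helios, Neuropilin-1 and Treg-specific DNA demethylation.

Choose the lowest dose that gives both a clear gain and protection on antigen challenge. Laboratories differ on whether this background appears, so establish its size in your own colony.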